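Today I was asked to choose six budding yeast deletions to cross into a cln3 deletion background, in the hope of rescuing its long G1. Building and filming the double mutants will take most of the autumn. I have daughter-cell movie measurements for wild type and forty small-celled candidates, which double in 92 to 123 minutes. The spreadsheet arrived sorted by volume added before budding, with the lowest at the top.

I need partners that actually shorten G1, and this ordering could spend my crosses on slow growers. At these doubling times, equally sized newborns wait about equally long regardless of growth rate, so slow strains add little volume even with their inhibitors intact.

I will rerank by time. Within ten birth-size bins shared with wild type, I will subtract the wild-type median G1 duration from each candidate's, then average across bins. Only strains whose shortening exceeds the scatter among wild-type replicates will be crossed, even if that leaves fewer than six.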